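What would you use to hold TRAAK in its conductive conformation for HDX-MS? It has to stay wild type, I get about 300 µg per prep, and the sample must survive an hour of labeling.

I'd use arachidonic acid on TRAAK in nanodiscs, starting near 50 µM in both the preincubation and D₂O buffer, against a matched vehicle control. It enriches the conductive state without locking it, so confirm the dose by patching or flux. Use fresh stock under argon, and check by gel filtration that the sample survives a mock hour. At roughly 2 µg per injection, 30% reconstitution recovery covers two conditions at four times in triplicate.

- BL-1249 is the best alternative if oxidation is troublesome, though it is weaker on TRAAK than on TREK channels. Changes shared by both activators help separate gating from binding.
- Cyclodextrin extraction of disc lipids better mimics tension, but costs protein to optimize.

Skip ML335 and ML402, which don't appreciably activate wild-type TRAAK.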